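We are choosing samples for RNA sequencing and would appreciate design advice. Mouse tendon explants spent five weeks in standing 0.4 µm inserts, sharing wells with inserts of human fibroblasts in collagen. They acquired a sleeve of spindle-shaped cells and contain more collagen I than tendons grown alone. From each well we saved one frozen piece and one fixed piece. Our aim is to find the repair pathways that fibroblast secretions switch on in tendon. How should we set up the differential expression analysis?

First establish whether the sleeve is mouse or human. Stain the fixed pieces for a human-specific nuclear antigen, including the outermost layer, with the fibroblast gel and tendons grown alone as positive and negative controls.

Fibroblasts can get into an adjacent standing insert by around week three and wrap its contents in cells and matrix. Their transcripts could then read as a tendon repair program, and neither spindle shape nor collagen I would expose the mistake. This rests on limited microscopy, and labs have had mixed results, so let your staining decide.

Next, align reads to a combined human and mouse reference, discard ambiguous reads and compare mouse counts between conditions. State what fraction of wells showed human cells, and run the analysis both including and excluding them. Removing human reads does not remove the tendon's response to being touched.

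Before crediting a pathway to secretions, see whether filtered conditioned medium induces it. Success supports a soluble signal, whereas failure could mean unstable factors or a need for two-way exchange.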